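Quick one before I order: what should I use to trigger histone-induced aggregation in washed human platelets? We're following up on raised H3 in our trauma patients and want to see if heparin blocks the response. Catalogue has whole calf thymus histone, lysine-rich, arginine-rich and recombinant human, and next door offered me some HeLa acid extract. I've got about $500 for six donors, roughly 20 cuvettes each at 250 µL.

Order whole calf thymus histone. It is the usual agonist for this experiment, and trauma releases a mixture of histones, not just the H3 you measured. Your 120 cuvettes total 30 mL, so even 100 µg/mL throughout takes only 3 mg, well within budget.

Arginine-rich histone is a good alternative if you want mixed core histones, but it can be mostly H4, H2A and H2B, so don't assume it is H3-enriched without checking your lot. To attribute the effect to H3 itself, spend the remainder on a little recombinant H3 for confirmation. Skip lysine-rich, which is mostly weakly active H1, and the HeLa extract, which brings other proteins and possibly residual acid.

For the first run:

1. Dissolve one lot at 5 mg/mL in saline, check the pH and freeze single-use aliquots in low-binding tubes.
2. Use 2 to 3 × 10⁸ platelets/mL in Tyrode's with 1 to 2 mM calcium, stirred at 37°C. Keep albumin low and constant, since it inhibits the response.
3. Try 10, 25, 50 and 100 µg/mL histone, then choose a just-submaximal dose for each donor.
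4. Premix that dose with unfractionated heparin for five minutes, at 0.1, 1 and 10 U/mL final.
5. Include vehicle, heparin alone and collagen with and without heparin. Avoid thrombin as the specificity control, since heparin can affect it.

Collect blood into ACD, because heparin carried over from the tube could blunt your response.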